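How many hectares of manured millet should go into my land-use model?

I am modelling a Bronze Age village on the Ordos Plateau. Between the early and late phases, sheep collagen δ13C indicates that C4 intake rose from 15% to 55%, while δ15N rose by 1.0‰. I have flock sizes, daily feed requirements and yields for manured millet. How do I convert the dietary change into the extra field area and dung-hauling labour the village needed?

Best answer: The extra area could be zero. Wild C4 herbs in semi-arid northern China can exceed neighbouring C3 herbs in δ15N by roughly 1–5‰, depending on species, so grazing alone can lift both isotopes.

Before calculating hectares, subtract the wild offset multiplied by the change in C4 fraction. A working offset of 2.3‰ gives 2.3 × 0.40 ≈ 0.9‰. Your remaining 0.1‰ is well within the uncertainty, so include a scenario without fodder fields, although millet feeding remains possible.

Evidence for the offset is mixed across regions. Check it against wild herbivores from your deposits.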